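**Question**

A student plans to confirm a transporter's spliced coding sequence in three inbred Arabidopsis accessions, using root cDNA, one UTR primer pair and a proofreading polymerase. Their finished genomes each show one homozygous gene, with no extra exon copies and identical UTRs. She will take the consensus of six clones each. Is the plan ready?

**Model answer**

The plan trusts the majority after one selective step, which can mislead when members of a mixture are recovered unequally. Selecting RNA switches on a tether, for instance, loses those that fold over their attachment site.

In cDNA cloning, duplicated first exons with different 5′ UTRs can supply such a mixture, letting the primer determine the winning sequence even in an inbred plant. That requires a second copy to favour or neglect, and these finished genomes show none.

The plan is therefore ready. She should amplify with her single pair, sequence six clones per accession, and take the consensus, aligning it to that accession's genome to confirm the exon junctions.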